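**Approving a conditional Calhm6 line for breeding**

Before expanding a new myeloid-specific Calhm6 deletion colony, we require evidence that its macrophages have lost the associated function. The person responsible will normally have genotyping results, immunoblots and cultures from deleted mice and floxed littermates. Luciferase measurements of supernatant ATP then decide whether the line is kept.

1. Keep normal calcium-containing medium. Brief chelation makes even successful deletions resemble controls, probably because CALHM6 remains intracellular until recruited.
2. Stimulate with 50 µg/ml poly(I:C) plus 100 ng/ml LPS to activate the cells.
3. Include 1 mM ARL 67156 throughout, also in unstimulated wells, because released ATP is otherwise degraded.
4. Collect after three undisturbed hours at 37°C, because ATP builds up slowly.
5. Look for a smaller stimulation-induced rise in deleted cells. Validation of this assay is sparse, so test a known knockout before rejecting a line.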